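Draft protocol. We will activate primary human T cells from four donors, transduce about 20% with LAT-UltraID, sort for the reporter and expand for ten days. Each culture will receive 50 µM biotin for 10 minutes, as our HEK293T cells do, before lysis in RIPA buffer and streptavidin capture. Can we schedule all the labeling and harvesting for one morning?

Comments. Overexpression is the usual objection, but the low transduction rate already limits it.

The timetable, however, rests on an exposure chosen for different cells. Systems differ in how much input they need, and one given too little looks incapable. A dose of the inhibitor CX-5461 that raises the stress protein p53 in well-fed cancer cells can do nothing without glutamine, for unknown reasons, although a higher dose works.

Here the borrowed dose is the biotin pulse. It can leave expanded T cells without detectable labeling, possibly because their own enzymes compete for biotin. All four donors could agree, falsely, that LAT has no neighbors. Expect to need up to tenfold more biotin and hours of incubation, and book two days.

1. Keep normal biotin-containing medium, since deprivation reportedly stresses T cells.
2. Plan on 500 µM biotin, from an aqueous stock, for 16 hours at 37°C.
3. First pilot 50 and 500 µM at 2 and 16 hours, with no-added-biotin and GFP-UltraID controls.
4. Fix the schedule around the mildest condition that clearly exceeds background and differs from the GFP pattern.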